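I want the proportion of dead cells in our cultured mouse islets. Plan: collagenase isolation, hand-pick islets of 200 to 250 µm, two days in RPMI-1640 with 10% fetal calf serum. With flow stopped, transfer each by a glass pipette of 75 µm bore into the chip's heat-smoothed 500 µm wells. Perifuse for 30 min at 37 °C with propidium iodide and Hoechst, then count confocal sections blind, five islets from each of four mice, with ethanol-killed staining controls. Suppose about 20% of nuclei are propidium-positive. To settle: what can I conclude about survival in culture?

Suppose the 20% proves wrong although the controls looked fine. Ethanol-killed islets show that propidium iodide stains permeable cells, but cannot show when cells became permeable. Any injury between the culture dish and staining would therefore be counted as death in culture.

The smooth 500 µm wells are roomy and unlikely to cause much harm, especially with flow stopped. The pipette is different. An islet of 200 to 250 µm is about three times as wide as its 75 µm bore, with seven to eleven times the cross-sectional area. It must jam, deform severely or fragment on entry, and even carrying it on the tip by suction risks local injury. Torn cells will admit propidium iodide within the 30 minutes. Damage to just the outer 8 µm, roughly one cell layer, would involve about 20% of the islet's volume, enough to explain the entire result. Conversely, shedding cells that were already dead could lower the count.

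Real death is also plausible, since islets this large can develop hypoxic cores over two days. Central staining would favour that explanation, while peripheral patches and tears would suggest handling, but location alone cannot reliably apportion them.

The 20% therefore describes membrane damage after culture plus a probably injurious transfer. It cannot be reported as 80% survival, and probably overstates death among the cultured cells. Repeat with a polished pipette of roughly 400 µm bore or wider, letting islets settle into the wells, and compare with matched islets stained undisturbed in their culture dish.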